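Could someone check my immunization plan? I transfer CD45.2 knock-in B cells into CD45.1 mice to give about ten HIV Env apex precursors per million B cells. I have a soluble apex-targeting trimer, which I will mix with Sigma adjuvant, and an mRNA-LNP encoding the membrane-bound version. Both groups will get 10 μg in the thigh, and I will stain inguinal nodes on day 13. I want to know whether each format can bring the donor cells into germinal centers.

Give the protein intraperitoneally and read the spleen, keeping thigh-injected protein as a third group to control for route. An apex trimer in Sigma adjuvant can barely prime rare precursors from muscle even though the same dose works intraperitoneally, so your matched design could condemn a good protein.

Dilute 10 μg of trimer in 100 μL of PBS, add 100 μL of adjuvant, and mix for at least 25 minutes. Inject all 200 μL a day after transfer. Leave the mRNA arm as planned. On day 13, report donor cells as a percentage of germinal center B cells, confirming that they bind the trimer but not its epitope-knockout version.

Before believing a negative, check apex-specific serum IgG and an intraperitoneal positive control with about 100 precursors per million. Host germinal centers do not show that the apex arrived intact.

Any gap between formats reflects whole regimens, including route and tissue. Evidence for the route effect covers only one trimer and adjuvant in mice, and your third group will show whether yours shares it.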